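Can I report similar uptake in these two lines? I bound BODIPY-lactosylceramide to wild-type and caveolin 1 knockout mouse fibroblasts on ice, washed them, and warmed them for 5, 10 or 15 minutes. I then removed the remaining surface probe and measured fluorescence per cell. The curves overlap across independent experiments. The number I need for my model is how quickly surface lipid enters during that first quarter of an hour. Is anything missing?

Best answer: A hasty switch to longer labeling would misreport accumulation as entry speed. Brief pulses can mislead when you ask about sorting, because missorting without caveolae emerges after sustained excess, such as 5 µM for 3 hours at 37 °C and a 1-hour chase. You need initial uptake, which your design measures. Divide internal fluorescence by the amount bound on ice, fit the early linear portion, and report the slopes with confidence intervals. Findings on caveolae are mixed across labs, so check that yours hold in another clone.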